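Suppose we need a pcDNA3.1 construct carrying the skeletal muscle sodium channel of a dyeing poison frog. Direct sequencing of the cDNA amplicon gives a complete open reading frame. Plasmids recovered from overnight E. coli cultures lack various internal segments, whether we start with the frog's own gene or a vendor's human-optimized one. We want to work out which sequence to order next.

Bacteria copy the insert, and variants that grow faster take over. Stability therefore plausibly depends on DNA features that we have not identified. Standard optimization selects for expression, so it need not remove them.

Only the protein must stay fixed. To disrupt as many unknown features as possible, we minimize identity, defined as matching bases divided by coding length. We thus choose each codon's most distant synonym, remove new repeats and promoter-like motifs, and synthesize without vendor optimization.

Because supporting evidence is slight, we confirm stability by regrowth and complete sequencing.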